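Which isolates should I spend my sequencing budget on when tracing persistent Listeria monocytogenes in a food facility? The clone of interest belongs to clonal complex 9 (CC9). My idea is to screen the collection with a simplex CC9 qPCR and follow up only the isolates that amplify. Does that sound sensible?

Reserve money for the isolates that qPCR cannot identify. A CC9 clone can include members without the assay's target, lmo1118. These test negative, so your plan would discard them. Weak amplification, meanwhile, can come from another complex. Starting with a cutoff of Ct < 18, at 5–15 ng DNA per simplex reaction, largely prevents those wrong calls. Screen for CC9 and then your facility's other complexes, carrying forward anything short of a clear positive. Check the remainder by prs/plcA species qPCR, and sequence every L. monocytogenes isolate still unassigned.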